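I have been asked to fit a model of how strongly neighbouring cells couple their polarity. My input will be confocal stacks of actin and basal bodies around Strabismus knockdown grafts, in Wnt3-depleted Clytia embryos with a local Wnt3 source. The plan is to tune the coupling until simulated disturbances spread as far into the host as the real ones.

My fit needs disturbances caused by Strabismus loss. A poorly integrated, protruding graft becomes an aboral pole even without that knockdown, turning distant host cells towards itself. Fitting every embryo would build this into my coupling estimate.

I'll request control grafts lacking only the Strabismus morpholino, then classify both groups from uncompressed actin side views before seeing any angles. The knockdown should reverse aboral neighbours alone, and won't do so near the Wnt source. I'll therefore fit only flush grafts distant from the source, with flush controls as my baseline.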